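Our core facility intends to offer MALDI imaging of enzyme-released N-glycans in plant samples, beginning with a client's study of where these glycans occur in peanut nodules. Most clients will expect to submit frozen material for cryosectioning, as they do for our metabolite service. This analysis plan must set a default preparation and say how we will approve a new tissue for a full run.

Our default will be formalin fixation and paraffin embedding, which gives dozens of glycans from soybean nodules where fresh-frozen sections give none identifiable. If washing strips uncrosslinked glycoproteins, that would explain the gap. Slides will go from acidic retrieval directly to drying, without water exchange, and receive PNGase H+, a combination yielding more compositions than conventional PNGase F processing.

Since experience varies between laboratories and tissues may differ, each new tissue will undergo a matched frozen-versus-fixed comparison. The peanut nodules will run in paraffin unless cryosections equal it in glycan number and localization.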